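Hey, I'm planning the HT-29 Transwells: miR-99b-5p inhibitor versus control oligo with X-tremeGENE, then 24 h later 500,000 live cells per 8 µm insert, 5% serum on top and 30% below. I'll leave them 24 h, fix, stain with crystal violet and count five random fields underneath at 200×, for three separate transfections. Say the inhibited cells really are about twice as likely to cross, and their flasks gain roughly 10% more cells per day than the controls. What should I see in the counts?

You should see about twice as many stained cells per field under the inhibitor inserts. If the controls average 50, for example, expect somewhere around 100 to 110.

The thing that could undo that reading is growth, since a count underneath reflects both how many cells crossed and how much they multiplied. For growth alone to explain a doubling, though, the inhibited cells would need to become twice as numerous as the controls while in the insert. You're counting and loading 500,000 live cells for both groups, which cancels any advantage gained in the first day after transfection. That leaves only the 24 h of the assay, when the difference in your flasks would contribute a factor of roughly 1.1. Even if all of that carried through to the underside, it would turn a twofold difference into about 2.2-fold. With no migration effect, you'd get only about 1.1-fold. That extra 10% is probably smaller than your field-to-field scatter, and both groups have the same serum gradient.

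Average the five fields for each insert and compare inhibitor with control within each transfection, treating the three transfections as your replicates. The individual ratios will bounce around, but the obvious reading holds: expect roughly double the count, with the great majority of that increase due to more cells crossing.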